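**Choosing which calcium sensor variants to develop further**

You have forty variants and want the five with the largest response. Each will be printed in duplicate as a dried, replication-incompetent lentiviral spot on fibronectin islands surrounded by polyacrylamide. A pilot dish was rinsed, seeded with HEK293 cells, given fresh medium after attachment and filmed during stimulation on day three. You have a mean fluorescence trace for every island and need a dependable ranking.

**Check first.** An island containing several variants gives a blended trace, which can hide a good sensor or flatter a poor one. On any vector-free islands, divide the fluorescent cell count by the total count. Also check whether cells within each island respond together.

**Likely cause of mixing.** Both the initial rinse and the early medium change can spread constructs, possibly by displacing vector or cells carrying it. Undisturbed vector stays largely in place.

**Remedy.** Print again with blank islands, store on ice and seed that day. Add cells gently to the unrinsed dish in complete medium at about 40% confluence. Wait 30 minutes at room temperature without moving it, then incubate in the same medium. The evidence is only qualitative, so keep a rinsed dish from that printing for comparison.

**Ranking.** Record after two to three days. Down-weight pixels whose time course disagrees with their island's, then average and subtract background. Rank by (peak − baseline)/baseline, and choose variants whose duplicates agree. Weighting handles occasional stray cells but cannot be trusted to rescue heavily mixed islands.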